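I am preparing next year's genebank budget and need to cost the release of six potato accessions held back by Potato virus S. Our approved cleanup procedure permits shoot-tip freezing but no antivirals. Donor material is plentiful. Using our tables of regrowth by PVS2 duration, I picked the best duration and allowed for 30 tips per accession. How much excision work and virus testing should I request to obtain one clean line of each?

Request well over a thousand excisions. Your present budget would probably buy plenty of plants that are all still infected. Clearing virus S by freezing appears to require such prolonged PVS2 treatment that regrowth falls to about 3–5%. You cannot expect to economize with a shorter soak, a mild extension or no liquid nitrogen.

First fund a pilot for each accession at 120, 135 and 150 minutes at 22°C, scoring true shoots after freezing to find that range.

Then cost production from n = ln(0.05)/ln(1−y), where y is the proportion regrowing times the proportion clean. A working yield of one in 60 means roughly 180 tips per accession, or about 1,100 overall. That gives each accession a 95% chance, but all six succeed only about three times in four, so reserve money for repeats.

Allow for around 50 initial RT-qPCR tests at three months, plus retests of negatives after three greenhouse months. The yield and the regrowth target are both weakly supported, so revise the figures once your first accession has been tested.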